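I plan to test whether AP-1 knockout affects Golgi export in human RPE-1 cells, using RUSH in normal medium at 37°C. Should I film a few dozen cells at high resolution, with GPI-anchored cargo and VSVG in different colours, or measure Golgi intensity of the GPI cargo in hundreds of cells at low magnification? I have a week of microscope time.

Best answer: Your second option counts output without seeing how it arose, so any fallback process would make the deleted one look unnecessary. Think of bacteria engineered to make phosphorylated protein: some strains give excellent yields while mostly inserting the wrong amino acid.

In HeLa cells lacking AP-1, the fallback is microtubule-dependent tubules, which empty the Golgi at normal speed, apparently unsorted. I'd suspect the same in RPE-1, risking a false negative.

So take the first option, and look for excess tubules containing both cargoes. Also fit Golgi decay in knockouts and controls with and without nocodazole, trying 10 µM from four hours before release. Confirm that controls still export. If tubules are hiding a defect, the knockout's relative delay should grow in the drug.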